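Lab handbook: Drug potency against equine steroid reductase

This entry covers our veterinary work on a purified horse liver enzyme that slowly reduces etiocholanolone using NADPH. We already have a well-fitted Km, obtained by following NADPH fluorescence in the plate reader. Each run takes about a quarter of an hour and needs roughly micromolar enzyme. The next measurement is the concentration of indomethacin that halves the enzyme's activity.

The usual approach is to add drug to the fluorescence assay and subtract blanks, but a good Km does not validate this. Subsaturating substrate and inhibition shrink an already shallow slope, and indomethacin dims NADPH. Blanks can then fade faster than reactions, giving negative rates. Recalibrating NADPH only rescales those rates, so stop the reactions and measure product.

These amounts come from human AKR1C3 and need piloting with the horse enzyme.

1. Confirm that only one product forms, so that one peak represents turnover.
2. Prepare triplicates at pH 7.4 with 1 µM enzyme, 12 µM NADPH and 0.1–100 µM drug. Avoid extra enzyme, which may already approach the IC50. Include solvent-matched controls to define full activity and enzyme-free blanks containing drug to reveal background.
3. Prewarm for three minutes at 37 °C to steady the temperature, then add substrate slightly below Km.
4. Stop every reaction at the same time, about 1000 seconds, with 200 µL cold acetonitrile. Check linearity beforehand, because an endpoint otherwise misstates the rate.
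5. Add methyltestosterone as internal standard to track losses. Spin out protein, add 1 mL buffer to the supernatant and extract with 5 mL tert-butyl methyl ether.
6. Dry, then heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) to make volatile derivatives.
7. Run GC-MS on a nonpolar column, checking separation because substrate and product elute closely. Calibrate product/internal-standard area ratios against authentic product with 1/x weighting, requiring a signal-to-noise ratio of at least 10.
8. Verify that blanks lack product, since negligible background is what makes this work. Calculate v = [product]/time and activity = 100 × v/v₀, where v₀ is the control rate.
9. Fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor. If deriving Ki, state which readout supplied Km, because the values can differ.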